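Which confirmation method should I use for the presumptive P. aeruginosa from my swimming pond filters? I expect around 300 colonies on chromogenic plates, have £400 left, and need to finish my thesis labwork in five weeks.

I'd use colony PCR for ecfX, assuming you have a thermocycler and gel kit. It is highly specific, and 300 colonies should cost roughly £150 to £250.

- Streak each colony to purity and freeze a glycerol stock. If your plates are RAPID'P. aeruginosa, restreak blue, green and brown colonies on that agar for a day at 41.5°C, keeping those that regrow in these colours. Most false positives fail without the membrane, so this may suffice for counts if PCR agrees on your trial batch.
- Boil a little growth in 100 µL water for ten minutes, spin, and use 1 µL in a 15 µL reaction with published primers and cycling conditions.
- Include known P. aeruginosa, another Pseudomonas and a water blank.
- Retest negatives at 1:10, since excess lysate inhibits PCR.

Order primers now and trial twenty isolates, then allow two weeks for the rest. MALDI-TOF is easier if a local facility charges about £1 per isolate. Without either, combine oxidase, growth at 42°C and pyocyanin on King's A, accepting that unpigmented strains may remain unresolved.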